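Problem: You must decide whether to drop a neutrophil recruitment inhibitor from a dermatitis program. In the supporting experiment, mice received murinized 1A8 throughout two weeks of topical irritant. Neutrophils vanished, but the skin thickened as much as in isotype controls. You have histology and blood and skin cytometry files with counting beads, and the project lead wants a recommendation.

Possible cause: This antibody can drive monocytes up while eliminating neutrophils. The added cells might maintain thickening and make a useful target look irrelevant. Confirming that other cells survived will miss this.

Check: Reopen the files and look for gains. Within live CD45+ CD11b+ events, count CD115+ monocytes per microliter of blood and Ly6C-high monocytes per fixed skin area. Divide by the inflamed isotype values and attach confidence intervals. Avoid percentages, which climb automatically when neutrophils leave. Confirm neutrophil loss without Ly6G, which the treatment masks.

Action: If monocytes are steady with tight intervals, accept the result. If they rose, postpone the decision and repeat with rat 1A8 and its own isotype. Verify that it leaves monocytes unchanged and keeps neutrophils low, including in skin, because it depletes less efficiently. Should it fail, try genetic neutropenia with identical checks.

Decision: Unaltered thickening under both regimens argues against the target. Reduced thickening with rat antibody alone suggests compensation and favors keeping it. Evidence for the monocyte rise is limited and compensation is unproven, so rely on your own counts.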